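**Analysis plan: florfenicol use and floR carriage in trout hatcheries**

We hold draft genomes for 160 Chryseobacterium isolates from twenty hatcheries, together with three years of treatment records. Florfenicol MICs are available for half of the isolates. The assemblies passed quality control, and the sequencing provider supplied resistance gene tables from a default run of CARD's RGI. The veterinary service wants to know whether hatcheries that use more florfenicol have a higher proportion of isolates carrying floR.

The provider's tables contain only Perfect and Strict hits, from a genus thinly represented in CARD. A few substitutions can drop an intact floR below its bitscore cutoff into the unreported Loose category. If such a variant dominates a hatchery, carriage there could appear to be zero, distorting any association with treatment. We will therefore establish carriage before modelling it.

1. We will repeat `rgi main` on every assembly with `--include_loose`. We will not substitute `--include_nudge`, which promotes hits of at least 95% identity regardless of length.
2. Protein homolog hits in every category must reach 80% identity and 80–120% of reference length, with an alignment covering most of the reference.
3. Because these starting values are unvalidated, we will sort hits by identity and look for a gap between close matches and background. We will inspect intermediate hits and any whose `Best_Hit_Bitscore` is slightly below `Pass_Bitscore`.
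4. We will run ResFinder on all assemblies and retain imperfect matches. Intact genes supported by both tools will count as present, and direct alignment will resolve conflicts. Nearby mobility genes and atypical GC content will support acquisition.
5. We will compare calls with the available MICs, recognising that floR and resistance can each occur without the other. Unexplained resistance will prompt a search of annotations and accessory genes, with candidates reported separately. Point mutations require their own analysis.
6. We will then fit a logistic regression of carriage on florfenicol use, with a random intercept for hatchery, and report the odds ratio with its confidence interval.

Negative calls will read "not detected", accompanied by versions and thresholds. Evidence on how often RGI hides real genes is thin, and cutoffs can change between releases. We will count the calls altered by reanalysis and test the pipeline on a known variant carrier if one is available.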